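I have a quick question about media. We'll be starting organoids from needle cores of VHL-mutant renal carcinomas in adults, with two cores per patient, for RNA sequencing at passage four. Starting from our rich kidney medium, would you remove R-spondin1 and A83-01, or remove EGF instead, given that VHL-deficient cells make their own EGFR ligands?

Your second option infers a growth requirement from a mutation. A mutation can turn up a signal without freeing the cell from an outside supply, so selection built on that inference can starve the very cells it was meant to enrich, while leaving their rivals' supplements in place.

With so little tissue, you could lose a patient's line and blame the biopsy, or sequence whatever tubular cells survived.

Take the first option. For unknown reasons, adult renal carcinoma organoids nearly always need added EGF, so keep it at 50 ng/mL. They do without R-spondin1 and A83-01, whereas normal kidney suffers from losing either, so exclude both from the outset. When larger specimens become available, check this by dropping each factor in turn from tumour and normal cultures side by side. Adopt the omissions that preserve tumour counts at two weeks while cutting normal ones.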